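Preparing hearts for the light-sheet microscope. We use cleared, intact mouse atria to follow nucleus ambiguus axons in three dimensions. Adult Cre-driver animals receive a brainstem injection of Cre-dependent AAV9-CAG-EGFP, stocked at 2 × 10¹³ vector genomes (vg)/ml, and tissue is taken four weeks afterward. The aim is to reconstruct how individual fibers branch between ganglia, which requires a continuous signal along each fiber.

1. Dilute the vector tenfold in cold sterile PBS, to 2 × 10¹² vg/ml. Thick specimens make neat stock tempting, but AAV in the ventrolateral medulla has been linked to abrupt toxicity two to three weeks after surgery. An animal that wakes up well may never reach imaging.
2. Make three 50 nl deposits along the right nucleus, about 300 µm apart, to reach its dispersed cardiac neurons. This totals 3 × 10⁸ vg. Pause five minutes before each withdrawal to limit reflux.
3. Take a few mice through all four weeks first, because the toxicity is a practical observation with no dose-response curve. Agree on humane endpoints and log weight, respiration and activity every day. Lower the dose if mice deteriorate late.
4. Stain some pilot hearts as sections for EGFP and the ganglion marker PGP9.5, and stain and clear the others. Evidence for this dose comes from sections, so whole-mount sensitivity needs checking.
5. If only the cleared tissue looks dim, improve antibody penetration and imaging, since the virus has already labeled the axons.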